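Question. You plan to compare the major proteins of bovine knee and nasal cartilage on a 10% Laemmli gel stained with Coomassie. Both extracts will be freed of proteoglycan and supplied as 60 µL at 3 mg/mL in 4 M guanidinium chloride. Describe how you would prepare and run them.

Model answer. The extractant forms a solid with a component of the analysis. This need not ruin a separation, provided the analyte migrates away while the solid remains where it can be removed.

Guanidinium precipitates dodecyl sulfate, so clogged wells could be mistaken for lost samples. Yet nuclear extracts give usable lanes without cleanup, probably because enough protein enters the gel early. Cartilage may behave likewise, but that needs checking.

I would add 20 µL of water to each extract to reach 3 M, then 20 µL of 5× Laemmli buffer, boil and load. After running at 80 V until precipitate appears and the dye enters the stacking gel, I would cut the power, flush the wells, renew the running buffer and continue. A known protein mixture, run with and without guanidinium in well-separated lanes, should reveal any losses or shifts before I interpret the cartilage patterns.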